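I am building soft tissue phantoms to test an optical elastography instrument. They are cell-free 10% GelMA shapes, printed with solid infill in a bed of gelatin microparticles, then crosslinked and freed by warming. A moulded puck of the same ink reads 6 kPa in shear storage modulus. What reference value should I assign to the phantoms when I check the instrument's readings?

Measure the reference on printed material after bath removal, because it can be over ten times softer than your puck. Entrapped gelatin probably melts out and leaves pores whatever the infill, and modest dilution corrections fall far short. For planning, divide 6 kPa by 15–20, giving roughly 300–400 Pa or less. That factor is thinly supported and cannot serve as a calibration. Run rheometry on coupons from about three print batches beside matched castings, and assign the printed value, allowing for any difference in temperature or frequency between your instruments.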